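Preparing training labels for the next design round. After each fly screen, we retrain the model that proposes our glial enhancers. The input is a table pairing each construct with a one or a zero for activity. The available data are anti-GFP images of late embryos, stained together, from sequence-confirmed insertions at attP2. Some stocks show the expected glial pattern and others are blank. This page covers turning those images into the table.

1. Stain blank stocks for GFP and the glial marker Repo beside a positive stock. Lost or altered glia also produce blank images, regardless of insert checks or shared integration site.
2. Assign zero only when Repo looks normal and GFP is absent, because the enhancer then had cells to act in. Assign one for GFP in Repo-positive cells.
3. Mark stocks lacking both signals inconclusive and withhold them from training. False zeros could teach the model to avoid working designs.
4. Keep those stocks in the screen's total, since removing them inflates its success rate.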